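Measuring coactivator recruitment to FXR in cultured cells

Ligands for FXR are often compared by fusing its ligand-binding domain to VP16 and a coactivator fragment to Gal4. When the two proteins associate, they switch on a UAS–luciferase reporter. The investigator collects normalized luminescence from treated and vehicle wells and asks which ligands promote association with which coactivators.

FXR partners with RXR, and this pairing is coupled to ligand and coactivator binding. Gal4 replaces only the DNA-binding function. Consequently, HeLa cells given no extra RXR can show no PGC-1α recruitment with a potent agonist, and no SRC1 recruitment with weaker ones.

Include about 5 ng of unfused RXRα plasmid per well of a 96-well plate. Because the requirement is not established across cell types, compare several doses with an empty-vector control, using vehicle and both strong and weak agonists. Thereafter, maintain the smallest amount that yields dependable induction.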